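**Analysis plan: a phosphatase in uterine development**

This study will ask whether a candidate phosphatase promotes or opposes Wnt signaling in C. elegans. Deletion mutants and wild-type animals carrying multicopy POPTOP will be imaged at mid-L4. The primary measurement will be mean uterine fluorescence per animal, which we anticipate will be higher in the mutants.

Background-corrected intensity will be expressed relative to matched controls. This ratio will not determine classification, because impairing the activator LIT-1 can itself raise gonadal POPTOP two- to threefold. Given disagreement between laboratories, we will verify the response direction in stage-matched lit-1(ne1991) and wild-type animals cultured together (48 hours at 15°C, then 24 hours at 23°C), plus unshifted groups. We will also score GFP::POP-1 localization and, as an indirect fate measure, seam cell number. The phosphatase will be designated a candidate activator or inhibitor only when these two outcomes concur.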